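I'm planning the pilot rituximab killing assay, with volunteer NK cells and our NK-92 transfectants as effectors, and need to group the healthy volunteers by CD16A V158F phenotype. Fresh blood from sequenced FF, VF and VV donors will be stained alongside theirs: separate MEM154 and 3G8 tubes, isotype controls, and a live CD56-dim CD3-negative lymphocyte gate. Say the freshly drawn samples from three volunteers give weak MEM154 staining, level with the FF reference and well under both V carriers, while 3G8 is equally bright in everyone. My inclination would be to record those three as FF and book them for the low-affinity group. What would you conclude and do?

MEM154 staining depends both on which residue sits at position 158 and on how much CD16A the cell carries. Could these three be V carriers with little receptor on the surface? Expression does differ between people, through gene copy number and shedding after activation. But either would lower 3G8 staining too, and here it is equally bright in everyone. The weak signal therefore points to the form of the receptor.

Is the CD16 being measured the same thing in every tube? Neutrophils carry CD16B, which has valine at the corresponding position, while CD56-bright NK cells carry little CD16 at all. A changing mixture of cells could mislead, but the live CD56-dim CD3-negative lymphocyte gate excludes both populations. The antibodies also cannot compete for their neighbouring epitopes, because they are in separate tubes.

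Are the references a fair match for the volunteers? Frozen cells or NK-92 transfectants might not be, since handling and expression level could shift the scale. These references are fresh blood stained alongside fresh blood, so they share the reagents, instrument settings and any general effect of plasma IgG. A failing MEM154 vial would also have dimmed the V carriers, which it has not.

What about heterozygotes, who display a mixture of both forms? They are the likeliest people to be mistaken for FF, and a VV reference alone would leave that open. Your sequenced VF donor shows where one V allele falls, and all three volunteers sit well below it, level with the known FF donor. There is no borderline value to interpret.

A rare variant that disrupts the MEM154 epitope on a V allele remains possible. Nothing here suggests one, however, and that small risk does not justify delaying a pilot grouped by phenotype in order to sequence everyone.

I would conclude that these three have the FF phenotype, record them as such, and book them for the low-affinity group as you intended.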